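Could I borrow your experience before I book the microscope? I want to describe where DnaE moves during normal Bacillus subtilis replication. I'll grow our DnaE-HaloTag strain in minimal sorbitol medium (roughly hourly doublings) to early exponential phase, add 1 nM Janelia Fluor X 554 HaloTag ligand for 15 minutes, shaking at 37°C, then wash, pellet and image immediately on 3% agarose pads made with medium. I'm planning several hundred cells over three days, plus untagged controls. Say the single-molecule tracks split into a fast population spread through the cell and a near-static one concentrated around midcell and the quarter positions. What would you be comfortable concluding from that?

The positions are the first thing to interpret. With roughly hourly doublings, B. subtilis usually has replisomes near midcell or, in longer cells, near the quarter positions. Free DnaE should explore the cell rapidly, whereas DnaE held at a fork should barely move, so the proposed pattern fits the known organisation of replication.

One concern is that the dye might stress the cells, making this a picture of disturbed replication. To matter, it would have to perturb forks substantially within a quarter of a generation. A 1 nM exposure is very low, these rhodamine ligands are generally well tolerated at much higher concentrations, and the ligand attaches to the tag, away from the polymerase active site. Appreciable toxicity is therefore unlikely.

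Another possibility is that stuck dye or autofluorescence supplies the static spots. It would need to be both abundant and concentrated at the expected replisome positions. That is improbable after dilute labelling and washing, and untagged cells given the same dye will measure it directly.

It is reasonable to conclude that, during normal growth in this medium, DnaE comprises a freely diffusing pool and a bound population located where replisomes are expected, most likely reflecting recruitment to forks. This assumes the fusion replaces native DnaE and the strain grows normally. Direct colocalisation would need a marker such as DnaX, and immobility alone does not distinguish synthesis from waiting at the fork. The microscope can be booked with the plan as it stands.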